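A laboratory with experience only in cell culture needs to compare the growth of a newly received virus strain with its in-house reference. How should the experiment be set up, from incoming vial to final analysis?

Compare them side by side using stocks grown and titered identically. I'm assuming a routine BSL-2 virus.

1. Before opening the vial, obtain biosafety approval, confirm containment for this strain, and arrange hands-on training with a virology lab. Anything needing higher containment belongs with an equipped partner.
2. Check the paperwork and store as directed, usually at −80°C.
3. Make low-passage master and working stocks in the supplier's recommended cells, handling strains separately. Freeze single-use aliquots, confirm identity by sequencing, and test for mycoplasma.
4. Titer thawed aliquots together by plaque assay or TCID50. Practice on the reference first, since titer errors distort everything downstream.
5. Infect triplicate wells at matched multiplicities, alongside mock controls. For multicycle growth, use 0.001 (your primary comparison), 0.01 and 0.1. Passaged stocks can carry defective particles that titration misses and that may suppress growth even at 0.01, depending on virus and stock. Use 3 to 5 for single-cycle kinetics. Adsorb for an hour, wash, refeed, and back-titer the inocula.
6. Sample at roughly 0, 12, 24, 48 and 72 hours, earlier for fast viruses or single cycles. Freeze and titer together. qPCR is a useful supplement but also counts noninfectious genomes.
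7. Run three independent experiments. Plot log titers and test the strain by time and strain by dose interactions in a mixed model, treating experiments as the replicates. Report differences with confidence intervals. If a strain lags only at higher doses, suspect its stock and retest with a plaque-purified one.

A pilot with the reference will show whether your time points catch the rise and plateau. If 0.001 doesn't infect every well, raise it about threefold for both strains.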